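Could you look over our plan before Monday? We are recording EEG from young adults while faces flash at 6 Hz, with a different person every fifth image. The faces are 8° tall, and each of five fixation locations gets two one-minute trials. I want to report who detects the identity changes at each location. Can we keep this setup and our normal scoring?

Keep the setup and score it as usual. Individual detection suffers when faces shrink to around 3°, but yours are 8°, already on the plateau that begins near 6.7°.

For each person and location, sum the oddball harmonics, excluding 6 Hz multiples, and pool occipitotemporal electrodes. Accept z = (target amplitude − noise mean)/noise SD above 1.64, using about 20 neighboring bins minus the adjacent and two most extreme. Expect close to nine tests in ten to reach significance. You can start on Monday.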